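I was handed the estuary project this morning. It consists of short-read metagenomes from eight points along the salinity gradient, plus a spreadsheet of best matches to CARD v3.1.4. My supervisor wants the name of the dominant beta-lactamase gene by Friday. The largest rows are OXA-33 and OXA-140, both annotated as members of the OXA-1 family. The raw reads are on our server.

The natural first move is to add the rows and call them OXA-1, but I would be choosing by reputation. I need to align these references across the family and see which complete allele contains them. In this release, both are exact fragments of OXA-4, so that becomes my candidate despite the spreadsheet's ranking. Next I will assemble each sample and check the entire gene against full-length alleles, since fragments also match perfectly. Until then, I will write "probably OXA-4, in the OXA-1 family, detected as OXA-33 and OXA-140."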